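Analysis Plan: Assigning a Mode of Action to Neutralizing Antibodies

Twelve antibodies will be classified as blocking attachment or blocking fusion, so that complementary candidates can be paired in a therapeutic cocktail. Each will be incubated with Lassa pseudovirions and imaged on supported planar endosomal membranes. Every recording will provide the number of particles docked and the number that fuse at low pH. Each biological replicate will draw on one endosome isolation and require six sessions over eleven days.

Endosomes will be kept unfrozen at 4 °C and used within two weeks, and preparation staff will receive this instruction beforehand. Customary storage at −80 °C can yield malformed membranes that retain docking but lose fusion, exactly the pattern expected of a fusion-blocking antibody.

Membranes will be formed as needed. Smooth appearance and vehicle efficiency (fused / docked) will be documented when the stock is fresh and at every session. If vehicle fusion collapses, no classifications will be made from that session, and the membrane and storage history will be examined.

Attachment effects will be assessed from docking counts at equal particle input. Fusion inhibition will equal 1 − (antibody efficiency / vehicle efficiency). Both comparisons will use controls matched by day and isolation, because refrigeration alone may reduce fusion by around 25% over two weeks.

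That allowance is thinly supported and will serve only to budget imaging time for about one-third more particles. Actual counts will follow current control efficiency, and substantially greater losses will trigger a new isolation.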